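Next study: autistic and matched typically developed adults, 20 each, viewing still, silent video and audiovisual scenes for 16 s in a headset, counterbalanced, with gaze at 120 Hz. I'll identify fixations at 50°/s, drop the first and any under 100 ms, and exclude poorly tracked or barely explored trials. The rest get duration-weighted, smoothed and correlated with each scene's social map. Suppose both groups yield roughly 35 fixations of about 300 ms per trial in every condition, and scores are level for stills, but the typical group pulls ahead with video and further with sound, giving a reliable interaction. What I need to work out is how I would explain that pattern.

The first thing to weigh is whether fixation detection could create the interaction. Video invites smooth pursuit, and a 50°/s threshold will count most pursuit as fixation. If that merged or fragmented gaze differently in the two groups, or if one group lost more data once scenes moved, their maps could diverge for technical reasons. But both groups give about 35 fixations of 300 ms in every condition, or roughly 10.5 s of usable gaze per trial, so there is no sign of either. Following someone moving at roughly 10°/s covers only about 3° per fixation, which is small on a smoothed panoramic map, and that gaze still lands on the person. Adding sound also widens the gap without adding any visual motion.

The difference therefore lies in where people look. Level scores for stills argue against a general difficulty with the headset or with finding social content, and counterbalancing spreads practice and fatigue across conditions. Movement brings gestures, expressions and interactions, while sound adds voices that signal who is worth watching and when.

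I would explain the pattern as a group difference in social attention that depends on the richness of the scene. Motion and sound increase the priority of social content more for typically developed adults than for autistic adults, so a difference that is undetectable in stills emerges with video and is largest in the most lifelike, audiovisual condition.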